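Washing after electroporation can cost you most of your knockdown

In newly transformed Schistosoma mansoni schistosomula, electroporating long dsRNA and then immediately washing it away gives weak knockdown. Six days later, gut transcripts have barely fallen and tegument transcripts have fallen by only about half. Simply soaking the worms in dsRNA, with no pulse at all, removes more than three quarters of the same transcripts. Adding a pulse to the soak brings no evident gain.

The experiments at risk are those that treat the pulse as having loaded the worms. Be alert whenever a protocol follows electroporation with a rinse or a move to dsRNA-free medium, because a gene that is easy to silence can then look resistant. A protocol that tips the whole cuvette into the culture is also a soak, so its success does not show that the pulse did the work.

Under these conditions, strong knockdown depends on the dsRNA left in the medium. The likely explanation is that the worms swallow it, since labelled dsRNA collects in the gut within about 90 minutes of transformation. It is also possible that the weak effect of the pulse reflects poor delivery at a particular setting.

Skip the pulse and leave the dsRNA in. Soak the worms for six days in 30 µg/ml long dsRNA, in Basch Medium 169 with 5% serum. About 400 worms in 1 ml is workable. Do not exceed 90 µg/ml, because higher doses harm the worms without improving knockdown.

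Soaking works well for gut and tegument targets, but some other transcripts fall by only about half, even at a higher dose. Do not assume that soaking is enough for those genes, or for siRNA, older worms or other species. In those cases, compare delivery methods before committing to one.

Results also differ between labs, so check this in your own hands. In at least two batches of worms, compare soaking alone with your usual electroporation protocol, each with an irrelevant-dsRNA control, and measure your target by qPCR on day six. If soaking gives adequate knockdown that is at least as strong, drop the pulse and soak.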